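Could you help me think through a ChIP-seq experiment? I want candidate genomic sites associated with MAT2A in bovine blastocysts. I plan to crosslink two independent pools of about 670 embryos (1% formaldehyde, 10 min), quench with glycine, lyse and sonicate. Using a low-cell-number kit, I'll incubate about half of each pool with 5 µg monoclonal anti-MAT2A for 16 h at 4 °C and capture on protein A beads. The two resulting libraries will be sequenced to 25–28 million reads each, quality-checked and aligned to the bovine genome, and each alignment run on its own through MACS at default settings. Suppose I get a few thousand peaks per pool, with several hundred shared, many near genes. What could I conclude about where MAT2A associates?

Let's imagine that our shared peaks turn out to have nothing to do with MAT2A, although both libraries passed quality checks. Working backwards, we reach peak calling: MACS saw no input or IgG library, so it estimated background from the ChIP reads themselves. Any sharp local excess could become a peak.

Would that happen often enough to matter? Open chromatin shears readily, active promoters stick nonspecifically in pull-downs, and repeats collapsed in the bovine assembly pile up reads. These biases recur in both pools, and the first two favour genes. They can readily produce several hundred shared peaks, which is our entire result.

We should also expect the true signal to be weak. At roughly 100 to 150 cells per blastocyst, each pull-down contains about 35,000 to 50,000 cells. MAT2A is a metabolic enzyme that would contact DNA through other proteins, so brief formaldehyde fixation probably captures little of it. Background could easily dominate, and the limited overlap between pools fits that.

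So we could conclude only that these regions reproducibly yield excess reads. Some may be real, but we couldn't say which, or that MAT2A favours genes. Fortunately, half of each pool remains. Let's sequence some as input and use most for an isotype-matched IgG pull-down, then call peaks against input, mask problem repeats and discard regions also enriched with IgG. The shared survivors are our candidates, to confirm by ChIP-qPCR with an independent antibody or after MAT2A depletion.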